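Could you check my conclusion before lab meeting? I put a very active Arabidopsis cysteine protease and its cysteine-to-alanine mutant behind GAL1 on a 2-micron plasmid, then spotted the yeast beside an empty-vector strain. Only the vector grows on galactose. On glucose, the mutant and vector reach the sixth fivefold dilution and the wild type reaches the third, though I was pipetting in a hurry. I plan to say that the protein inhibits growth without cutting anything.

Hold that claim, because your glucose plate suggests the opposite. Three steps is about 5^3, or 125-fold, which is a lot to blame on pipetting. Repressed GAL1 leaks, and a little protease can cleave many substrates. Full induction may make even the mutant harmful, through slight activity or sheer abundance, and so hide the difference.

Repeat with fresh, independent transformants kept in selective glucose, avoiding raffinose, which can favor suppressors. Match them at an OD600 of 1.0, dilute fivefold and spot 4 µL on both selective media. After three to five days at 30°C, score glucose first against the vector. If only the wild type is consistently weak there, report support for catalytic dependence, even with both galactose rows empty. If the gap vanishes, the result is inconclusive and you need intermediate expression.

Confirm by immunoblot after brief induction that the mutant is made. The precedent for this reading is limited and comes from another enzyme family, so also assay your mutant for remaining cleavage in vitro.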